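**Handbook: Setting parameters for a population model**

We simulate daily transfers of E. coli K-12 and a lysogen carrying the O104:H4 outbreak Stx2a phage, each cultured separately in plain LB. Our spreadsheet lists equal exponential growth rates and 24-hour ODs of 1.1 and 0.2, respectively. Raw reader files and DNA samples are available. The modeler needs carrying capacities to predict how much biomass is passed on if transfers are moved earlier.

1. Plot the raw curves before using 0.2 as a carrying capacity. This lysogen can grow normally, then crash early in stationary phase to about 10-30% of the parent's final OD. A logistic fit to that endpoint could underestimate biomass at earlier transfers severalfold.
2. Extract the peak, its time and the loss, 1 − final/peak. If OD falls, fit growth up to the peak and add a separate loss phase, because logistic growth cannot rise and then decline.
3. Test the cause in each modeled medium. With qPCR ΔCt = Ct(phage) − Ct(chromosome), compute 2^−[ΔCt(final whole culture) − ΔCt(exponential starter)]. A large increase alongside falling OD supports induction, even without an inducer. Reserve metabolic penalties for defects that do not track copy increases.
4. Check viable counts and confirm prophage retention by colony PCR, since survivors found the next culture.
5. Validate the loss term under your own aeration, because supporting evidence is narrow. Do not copy it to other Stx2a phages. Uninduced 933W lysogens can release no detectable phage.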